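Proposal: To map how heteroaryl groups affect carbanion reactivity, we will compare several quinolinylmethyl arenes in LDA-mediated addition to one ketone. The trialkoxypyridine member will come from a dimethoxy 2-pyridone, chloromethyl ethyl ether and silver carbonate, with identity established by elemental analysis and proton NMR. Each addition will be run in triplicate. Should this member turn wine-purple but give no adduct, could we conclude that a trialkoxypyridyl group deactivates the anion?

Review: This inference depends on knowing which of two atoms was substituted, and that knowledge is being imported from reactions with a different sort of electrophile. Where the pathway differs, the customary site can lose out. Every property then measured is credited to a structure that was never in the flask, and replication merely repeats the error.

The authors expect silver to give the O-ether, and hence a pyridine. With this chloromethyl ether it can give the N-substituted pyridone alone, probably reflecting the reagent's oxocarbenium character. The formula is identical, and both isomers can show a singlet near 5.7 ppm. Purple colour without addition is just how the N-isomer behaves, whereas the O-isomer adds in useful yield. A competent group would therefore be reported as deactivating.

The conclusion would not stand. Regard a single product from silver as probably N-alkylated until its protecting methylene is shown to resonate near 91 ppm in the carbon spectrum, instead of 71–78 ppm. To obtain the intended member, use diisopropylethylamine (2 equivalents) and the chloromethyl ether (3 equivalents, volatile and carcinogenic) in dry DMF for 3 hours at room temperature. Limited precedent suggests about 4:1 O:N. Separate the two on silica, and enter only the verified O-ether in the comparison as the trialkoxypyridine.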